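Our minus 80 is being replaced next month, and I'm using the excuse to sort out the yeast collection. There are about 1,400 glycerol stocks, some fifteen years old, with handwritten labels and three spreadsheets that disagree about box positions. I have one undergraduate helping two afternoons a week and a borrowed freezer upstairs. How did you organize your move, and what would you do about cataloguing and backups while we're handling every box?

I haven't moved a collection myself, but I'd move the boxes intact and reorganize afterwards.

1. Monitor the borrowed freezer for a week, checking its alarm and rack space.
2. Merge the spreadsheets into one master list, flagging conflicts and archiving the originals.
3. Number and photograph each box on dry ice, with one person reading labels and the other recording positions. Three boxes per afternoon should take about three weeks.
4. Give each strain a permanent ID, using labels rated for frozen tubes.
5. Streak irreplaceable strains from frozen scrapings, check markers, and freeze duplicates for another building. Well-kept fifteen-year-old stocks usually revive.
6. Transfer on dry ice, moving back once the new freezer has held temperature for 48 hours.

If time runs short, prioritize backups and leave mystery tubes for later.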